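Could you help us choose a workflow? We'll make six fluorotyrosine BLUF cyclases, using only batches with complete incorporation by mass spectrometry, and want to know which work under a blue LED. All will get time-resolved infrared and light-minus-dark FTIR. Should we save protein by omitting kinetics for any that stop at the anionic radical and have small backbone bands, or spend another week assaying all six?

Many people would worry about contaminating wild-type protein, but your incorporation check covers that. Look instead at what your filter rewards: a large response to one excitation, and a large contrast between two conditions. A system can function with neither. Infrequent successes accumulate if each persists, and a population that is always on contributes no contrast.

If a variant's lit state lasts seconds, the LED could maintain a useful amount even when the yield per flash is undetectable. Meanwhile, molecules with a lit-like conformation in darkness would drop out of the FTIR. The shorter workflow could therefore label an active variant inactive and never expose the mistake.

Spend the week. A variant that fails both spectral tests can still approach wild-type kcat/KM. Low yield and dark pre-activation are the probable reasons, though the evidence is too thin to say how common this is.

Assay all six under continuous light, coupling pyrophosphate release to NADH oxidation at 340 nm. Vary ATP and report kcat and KM as well as their ratio, since a lower KM can disguise slower turnover. Compare absolute dark rates with wild type to look for pre-activation. Also take visible spectra with the LED off and on. A shift of a few nanometres to the red, even if well short of your wild type's, hints at activity, but keep the unshifted variants in the assay too.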